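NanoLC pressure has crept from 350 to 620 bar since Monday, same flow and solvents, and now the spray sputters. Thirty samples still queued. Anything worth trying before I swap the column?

Yes, locate the restriction first, because a partly blocked emitter could explain both symptoms. The next suspects are a fouled trap or inline filter, then the column inlet.

1. Pause the queue and keep the samples capped and cold, freezing them if the delay will exceed a day.
2. Remove the emitter, if separate, and read the pressure at your usual flow and starting solvent. Always depressurise before opening fittings. If it returns to about 350 bar, fit a new emitter.
3. Otherwise, work upstream, removing the column, trap and lines in turn. Only the column should account for hundreds of bar, so replace any other part that does. Confirm the column heater is working too, since cooling raises pressure considerably.
4. If the column is responsible, wash with 80 to 95% acetonitrile and 0.1% formic acid at reduced flow for 30 to 60 minutes. Backflush only if the manufacturer allows it. On a self-packed column with no inlet frit, trimming a few millimetres off the inlet often works.

If pressure stays high after an hour, or an integrated emitter still sputters, swap the column. Before resuming, check retention times and intensity with a standard digest.

Spin the remaining samples at 16,000 g for 10 minutes and transfer them to fresh vials, as their particulates could block the replacement too.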